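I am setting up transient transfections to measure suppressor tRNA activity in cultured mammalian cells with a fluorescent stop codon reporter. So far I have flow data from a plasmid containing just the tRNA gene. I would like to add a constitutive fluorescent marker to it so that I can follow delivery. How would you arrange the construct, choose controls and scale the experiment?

I would put the marker on a second plasmid. Although the tRNA uses Pol III and the marker uses Pol II, they need not behave independently on one molecule. A strong marker cassette can reduce the readthrough-positive population severalfold, to as little as a percent or two within a day. You could easily miss this, because marker uptake and the brightness of the remaining positives may hardly change.

1. Inspect the tRNA backbone for other Pol II units, including mammalian resistance genes, and choose a version without them.
2. If you must use one construct, try a weaker marker promoter. Do not count on switching from tandem to convergent orientation, since both are affected.
3. Run a pilot with the tRNA plasmid alone, the combined construct and the two-plasmid mixture. Match copy numbers and equalize total DNA with promoterless filler.
4. Add two controls. The marker alone gives background readthrough. A combined construct with an inactive marker cassette tells you whether any loss comes from expression or added length.
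5. Sample early, at around 12 hours, and at your intended endpoint, because the gap can widen with time.
6. Compare the percentage of all live cells that are reporter-positive. This is the deciding measurement, so keep it separate from brightness.
7. Set the harvest to the events you need divided by the product of positive fraction and recovery. Until the pilot is done, allow a combined construct one tenth of your current fraction. If that is 0.8%, then 8,000 events at 50% recovery require two million cells.

Treat the tenfold allowance as a planning margin. The evidence covers one cell line, the first 20 hours and promoters within roughly 650 bases, with tRNA output inferred from readthrough. The mechanism is unproven, and integrated or viral constructs are untested. Use your pilot to confirm that separate plasmids really preserve activity.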